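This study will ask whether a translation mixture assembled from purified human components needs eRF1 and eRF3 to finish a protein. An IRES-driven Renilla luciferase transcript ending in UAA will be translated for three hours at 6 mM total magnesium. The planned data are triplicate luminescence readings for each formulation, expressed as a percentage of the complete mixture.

Product size will be analyzed alongside luminescence, because omitting both factors from such mixtures lowers activity only slightly while moving some luciferase into slower, RNase-resistant bands. Since results differ between labs, we will check our own mixture by running an N-terminally tagged reporter with and without the factors, splitting each reaction between the luminometer and a Western blot. If light falls sharply, it will remain our endpoint. If it stays high and bands shift, we will score the shift. If neither changes, we will measure peptide release directly and test for contamination.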